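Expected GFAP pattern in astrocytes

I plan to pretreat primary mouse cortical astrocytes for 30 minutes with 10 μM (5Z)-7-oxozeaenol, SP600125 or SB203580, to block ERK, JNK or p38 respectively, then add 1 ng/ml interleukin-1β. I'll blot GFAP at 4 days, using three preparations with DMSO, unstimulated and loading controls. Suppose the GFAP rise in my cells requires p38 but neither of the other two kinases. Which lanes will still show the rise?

Taking the inhibitors as labelled, you would expect the rise to persist with DMSO, oxozeaenol and SP600125, and to disappear only with SB203580.

That depends on each drug sparing the other pathways. SP600125 is not very selective, but at 10 μM it generally leaves p38 signalling largely working. Oxozeaenol is the real problem. Although it can inhibit MEK and ERK, it is a potent covalent inhibitor of TAK1, which links the interleukin-1 receptor to p38, JNK and NF-κB. Your 10 μM is well above the submicromolar concentrations that typically inhibit TAK1 in cells, so it should prevent p38 activation too. Losing the GFAP rise in that lane would falsely suggest a need for ERK. Use U0126 or PD0325901 to test ERK, and check phospho-p38 about 15 to 30 minutes after stimulation.

As planned, expect the rise only in the interleukin-1β lanes with DMSO or SP600125. Both the SB203580 and oxozeaenol lanes should stay near the unstimulated level.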